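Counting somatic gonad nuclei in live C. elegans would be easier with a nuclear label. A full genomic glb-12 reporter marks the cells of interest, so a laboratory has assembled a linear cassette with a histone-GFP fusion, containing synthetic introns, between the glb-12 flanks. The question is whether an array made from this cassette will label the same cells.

The reference pattern arises from flanks plus native introns, and glb-12 needs both for somatic gonad expression. Swapping the coding region removes those introns, and synthetic ones only boost general expression. Because co-injected DNA joins into one array, the missing pieces can presumably act from separate fragments.

Therefore, amplify intron 1, introns 2 and 3 together, and intron 4, purify the products, and co-inject each at 2–6 ng/µL with the unchanged cassette and a marker. The mechanism remains unproven, so compare gonadal labeling with the reference and fragment-free lines.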